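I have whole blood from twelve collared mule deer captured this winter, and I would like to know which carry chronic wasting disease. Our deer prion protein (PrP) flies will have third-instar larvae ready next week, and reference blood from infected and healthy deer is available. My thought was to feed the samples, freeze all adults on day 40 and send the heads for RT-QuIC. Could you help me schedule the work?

Infected blood shortens these flies' lives and hastens their loss of climbing ability without the detectable seeding that infected brain produces. Freezing everything would leave you with uninformative negatives, so schedule live observations.

Next week, dilute each sample and both matched reference bloods 1:100 in buffered saline, and add 250 microlitres to larval food. Include buffer alone, and duplicate everything in non-PrP flies with the same driver.

After emergence, keep three groups of 15 age-matched, mated females per treatment on clean food at 25 °C.

Three times weekly, record deaths and test climbing with fixed zones and timing. With N flies, performance is (N + top − bottom)/(2N).

Finally, regress each vial's performance on age. Flag a deer when its blood causes significantly faster decline than healthy blood in PrP flies, with no corresponding difference in non-PrP flies. Shorter survival by log-rank test strengthens the call, and negative head RT-QuIC cannot cancel it. The evidence rests on few donors, so verify flagged deer with an independent test on their own samples.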